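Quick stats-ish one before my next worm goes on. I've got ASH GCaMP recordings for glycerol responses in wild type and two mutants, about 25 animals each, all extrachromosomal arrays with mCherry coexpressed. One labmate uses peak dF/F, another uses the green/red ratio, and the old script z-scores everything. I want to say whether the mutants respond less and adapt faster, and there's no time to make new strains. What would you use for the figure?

I'd use the green/red ratio, expressed as change from each animal's own baseline, ΔR/R0. Subtract background from each channel, divide green by red, and take R0 from the ten seconds or so before glycerol. The ratio reduces movement and focus artifacts, and baseline normalization handles much of the array variability. Avoid raw ratios, which depend on relative expression, and drop the z-scores, since scaling each trace by its own spread can erase the amplitude difference you're testing.

Look at the red traces first. If mCherry is noisy or bleaches much faster than GCaMP, it can distort the time course, and ΔF/F0 is the better choice provided the worms held still. Use the same measure for every animal.

For the figure, show mean traces with 95% confidence bands and the stimulus marked, followed by two dot plots with one point per worm. One is peak ΔR/R0 from a lightly smoothed trace. The other is the fraction of that peak remaining in the last few seconds of glycerol, which measures adaptation separately from size. Leave nonresponders in the amplitude plot, but exclude them from the adaptation measure using a fixed noise threshold, and report how many there were. If you mean adaptation across repeated pulses, use the last peak divided by the first. Compare each mutant with wild type using Welch's t tests with Holm correction, or a model including day if sessions differ.

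Because these are arrays, plot both measures against baseline mCherry brightness at matched settings. High sensor expression can blunt and slow responses. If ASH is barely visible in green at rest, autofluorescence left in the baseline may also shrink both ΔR/R0 and ΔF/F0, without changing the time course. A difference that holds where the strains overlap in brightness is therefore much more convincing. Check resting green/red as well, since a raised baseline can masquerade as a smaller response, although that comparison is only clean if the strains share an array.

For the next worm, keep your settings unchanged and save both raw channels. ASH responds to blue light itself, so let that response settle before taking the baseline.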